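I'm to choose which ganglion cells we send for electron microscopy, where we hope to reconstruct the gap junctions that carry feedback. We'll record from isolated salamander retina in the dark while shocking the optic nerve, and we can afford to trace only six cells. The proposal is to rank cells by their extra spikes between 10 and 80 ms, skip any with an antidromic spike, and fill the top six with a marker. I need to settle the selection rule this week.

Months of tracing will depend on whether this ranking really picks out feedback through coupling. The proposed window captures the brief excitation, and that is the part that ordinarily withstands gap-junction block. The slower suppression is the part known to need both coupling and inhibitory transmission. Skipping cells with antidromic spikes doesn't rescue the ranking, because their absence doesn't show that a response came from neighbors.

So the selection needs a drug comparison while the tissue is still alive. I'll take cells with resting rates over 1 Hz, give each an excitation score and a suppression score, and repeat the shocks in 100 µM meclofenamic acid. I'll watch that resting rates and the preparation's antidromic spikes survive, so that a fading retina can't pass for a successful block. If suppression won't go away, I'll get independent evidence of uncoupling before choosing anything.

Excitation that remains may still owe something to coupling, but it won't earn a cell a place. I'll fill the six cells with the clearest responses that the drug abolishes.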